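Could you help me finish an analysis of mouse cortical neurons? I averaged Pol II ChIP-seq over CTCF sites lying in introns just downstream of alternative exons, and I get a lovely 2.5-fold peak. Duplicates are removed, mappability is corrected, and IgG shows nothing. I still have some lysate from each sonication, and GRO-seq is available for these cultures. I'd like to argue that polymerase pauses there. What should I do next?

First find out whether that peak was present before you added antibody. Input chromatin at such sites can rise two- to threefold, probably because accessible DNA is more easily fragmented and recovered. Your corrections would not remove this, and a thin IgG library could miss it.

Make input libraries from those lysates, using the same protocol and similar depth. A poorly matched input will undermine everything else. For both ChIP and input, deduplicate replicates separately, pool them, and count reads once at their midpoints. Give each CTCF site an unbound partner in the same transcript, equally far from its splice site.

Now draw four curves of summed counts per bin: ChIP and input at CTCF sites (Ct, It), and ChIP and input at partners (Cc, Ic). Broaden the bins if input is scarce. Plot Ct/It and Cc/Ic too. Your deciding quantity is R = (Ct/It)/(Cc/Ic).

Test [[Ct, It], [Cc, Ic]] in each bin with Fisher's exact test, and similarly test a central window against two flanks that together match its width. Repeatedly shuffle test and control labels, with each site's ChIP and input traveling together, until the share of bins below P = 0.01 stabilizes. Use a stricter cutoff if that share is clearly above 1%. Check also that transcription start sites remain enriched after division.

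If R stays around one, write "no detectable enrichment beyond input." That leaves open pausing at a few loci or at exonic sites.

If R is higher, see whether falling input explains it. Even a true excess of reads can occur without occupancy, particularly at active promoters and heavily transcribed genes. Since you cannot knock out Pol II, seek independent confirmation in your GRO-seq, and claim pausing only if it shows a sense-strand peak at the same position.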